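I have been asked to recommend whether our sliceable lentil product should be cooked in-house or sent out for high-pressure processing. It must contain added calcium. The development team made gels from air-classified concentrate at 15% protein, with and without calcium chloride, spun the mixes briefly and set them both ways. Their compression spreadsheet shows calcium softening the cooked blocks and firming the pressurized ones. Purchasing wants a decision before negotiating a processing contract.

A quick recommendation would blame calcium for weakening the cooked network, and could commit us to pressure processing when we only need to remove air. Calcium can gel the raw mix enough to hold bubbles through a short spin. Cooking merges them into voids, while pressure shrinks them, so the spreadsheet may favor pressure unfairly.

I need fresh blocks from all four treatments. I will photograph cut faces, repeat the compression, and measure storage modulus, G′, at 1 rad/s within the linear strain range. Voids usually disturb G′ less than fracture. If calcium leaves the cooked G′ steady while holes grow and hardness drops, I will suspect defects. If both measurements drop in solid blocks, a weaker network is plausible.

Should holes appear, I will degas before gently adding calcium, then see whether they diminish and firmness returns. That remedy is unvalidated, so I cannot budget on it yet. I will also weigh any liquid expelled under pressure, since it costs yield and may add firmness by concentrating protein. The contract should wait for these checks.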